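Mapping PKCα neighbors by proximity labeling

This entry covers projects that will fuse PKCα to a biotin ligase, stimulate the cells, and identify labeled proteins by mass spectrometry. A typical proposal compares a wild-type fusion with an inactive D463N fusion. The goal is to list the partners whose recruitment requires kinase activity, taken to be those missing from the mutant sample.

The only inactive bait here is D463N, which binds ATP over a thousand times more weakly than wild type. That probably disturbs a partner-binding conformation, so a missing protein need not depend on catalysis. D463N and the equally inactive D463H are known to behave differently when overexpressed in U87MG cells. Results are not uniform across labs, so check your own fusions and cell line.

1. Make wild-type, D463H and D463N fusions, plus a ligase-only control. The second mutant matters most, because it can expose losses peculiar to one substitution.

2. Express them in cells lacking PKCα at matched, near-endogenous protein levels. A scarce bait labels less, which can look like lost recruitment.

3. Give 500 nM PMA for 0, 4 and 24 hours, and blot for dephosphorylation, degradation and partitioning in 1% Triton X-100. This identifies the mutant regulated most like wild type. D463H is the likelier candidate.

4. Label all samples in parallel and extract under denaturing conditions, so that differences in detergent solubility do not bias recovery.

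5. Score a partner retained by either mutant as recruitable without catalysis in these cells. Flag enrichment above wild type, which could reflect a gained function. D463H causes tumors in knock-in mice and cannot be assumed neutral.

6. For partners seen only with wild type, measure the mutants' ATP binding, since both may be poorly occupied. Use microscale thermophoresis with 50–100 nM labeled full-length protein, 10 mM MgCl₂ and a twofold ATP series. Estimate occupancy as [ATP]/([ATP] + Kd), which assumes negligible ADP competition.

7. Try acute inhibition of the wild-type bait for further evidence on those partners, remembering that ATP-competitive inhibitors can also reshape the kinase.

Build the final list with most weight on the normally regulated mutant, and leave off any partner whose only evidence is its absence from one mutant's sample.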